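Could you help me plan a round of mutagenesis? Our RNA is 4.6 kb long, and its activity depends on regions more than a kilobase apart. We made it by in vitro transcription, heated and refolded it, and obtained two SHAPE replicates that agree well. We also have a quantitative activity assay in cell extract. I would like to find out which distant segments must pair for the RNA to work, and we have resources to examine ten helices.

The most useful thing you can do is reserve some of those tests for helices predicted without your SHAPE data.

Your replicates establish what most molecules look like after refolding. In extract, a strand may leave its hairpin or be held against a distant partner by a protein. With the usual restraint, 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, a nucleotide of reactivity 1 carries a pairing penalty of about 1 kcal/mol. Several together can push a functional helix beyond the reach of suboptimal sampling or minor parameter adjustments.

**Start with the predictions.** Fold all 4.6 kb with SHAPE, then with thermodynamics alone, sampling suboptimal structures both times. Leave pairing distance unlimited and force nothing that lacks independent verification.

**Then choose the helices.** Sort the long-range ones into those common to both runs, those needing SHAPE and those appearing only without it. I would take four, three and three, as a matter of judgment. Use pairing probability to order each group separately, because an average would sink candidates unique to one run.

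**Protect the third group.** Do not drop a helix because one strand is reactive, lies in a loop or pairs locally. Functional partners can do all of these, and a third replicate would not settle the matter.

**Keep a reserve list.** Note complementary stretches separated by relatively few base pairs as you trace through the SHAPE model. Such closeness has no established predictive value, but both folds can miss real contacts, including pseudoknots.

**Finish with rescue experiments.** Mutate each strand separately, then combine the changes to restore pairing. If the singles retain fractions a and b of wild-type activity, independent defects predict a × b. A double clearly exceeding a, b and a × b supports pairing, even without full recovery. Repeat marginal cases with limiting extract or competitor RNA. This selection scheme has had little validation, so these assays are your check on it.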